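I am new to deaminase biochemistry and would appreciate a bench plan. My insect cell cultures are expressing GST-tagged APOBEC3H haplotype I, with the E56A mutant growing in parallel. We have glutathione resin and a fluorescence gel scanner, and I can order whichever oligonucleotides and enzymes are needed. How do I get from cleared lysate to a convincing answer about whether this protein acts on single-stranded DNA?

Leave the protein on the glutathione resin and assay it as soon as it is washed. Elution can take this fusion from plainly active to undetectable, so a negative eluate would not answer your question. Bound protein also deteriorates in the cold, so book capture and assay for one session.

1. Have ready a fluorescent oligonucleotide with just one cytosine, directly after a thymine, and a version with uracil at that position.
2. Bind each cleared lysate to resin. Wash with cold PBS containing 250 mM NaCl and 1% Triton X-100, then repeat without detergent.
3. Resuspend to a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
4. Straight away, transfer 18 µL portions using a wide-bore tip, remixing between tubes. Save some to check on a stained gel that wild-type and mutant amounts match.
5. Add 2 µL of 1 µM substrate, giving 100 nM. Start with two hours at 37°C, and do not let the beads settle.
6. Spin down the resin. Treat the supernatant with uracil DNA glycosylase, cleave with alkali, and scan a denaturing gel.
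7. Subtract background and calculate the fraction deaminated as product/(product + remaining substrate).

Both E56A beads and a reaction without glycosylase should be free of product. Incubate the uracil oligonucleotide with beads too, to show that DNA is recovered and cut.

For a faint signal, use more or fresher beads, and try RNase A in a parallel tube because RNA can inhibit APOBEC3H. Do not count on RNase or quick handling to save an eluate. The loss has no known cause and has not been quantified, though you can look for it by testing equal amounts of bound and eluted protein from one batch.

Should you later want kinetic constants, beads are a poor choice. Strep-tagged haplotype I from human cells offers a route to active soluble enzyme.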